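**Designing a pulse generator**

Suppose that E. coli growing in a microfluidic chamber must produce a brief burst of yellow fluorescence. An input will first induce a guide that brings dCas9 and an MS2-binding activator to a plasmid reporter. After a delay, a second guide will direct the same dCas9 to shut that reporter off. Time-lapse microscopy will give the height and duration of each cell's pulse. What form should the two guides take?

Build both guides on the same MS2 scaffold, and let their positions decide their roles. The early guide binds upstream to activate. The late guide binds downstream of the promoter, where it represses despite recruiting the activator.

A plain sgRNA is the intuitive off switch, but it can flatten the pulse before it begins. In E. coli reporter circuits using MCP-SoxS, a gene targeted by both guide types activates very weakly even while the sgRNA is uninduced. Once induced, the sgRNA strongly lowers activation without needing a target. Matched scaffolds restore activation and remove that interference.

Because results vary among laboratories, test the parts before connecting the delay. Put the guides under separate inducers and image cells given neither, each alone and both. Repeat with a reporter lacking the downstream site. The late guide should not dim this control, and the early guide alone should light both reporters comparably.

A scaffolded guide need not repress as strongly as a plain one. Assemble the pulse generator from the matched pair once you have confirmed adequate shutoff.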